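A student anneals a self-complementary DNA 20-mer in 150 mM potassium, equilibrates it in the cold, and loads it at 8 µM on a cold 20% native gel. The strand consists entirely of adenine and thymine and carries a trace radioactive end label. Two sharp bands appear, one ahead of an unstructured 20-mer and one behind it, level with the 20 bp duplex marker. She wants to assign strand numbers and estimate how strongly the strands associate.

Mobility depends on charge and on drag through the gel, so position reveals strand number only when the possible shapes are known. That condition fails for two-tetrad G-quadruplexes, whose loop topology can place a monomer behind its unfolded strand. This DNA has no guanine and cannot form G-tetrads. The ordinary reading therefore applies, and the calculation follows from it.

1. List the species. A self-complementary strand can pair with itself as a hairpin, M, or with a second copy as a duplex, D.

2. Predict their positions. The hairpin is compact, with a stem less than half the length of the full duplex, so it runs fast. The duplex contains 20 base pairs and should run near the marker of that length. Assign one strand to the fast band and two to the slow band.

3. Relate signal to material. Every strand has the same chance of carrying a label, so signal is proportional to the number of strands. Subtract background from an unsaturated image and calculate the fraction of strands in duplex as f = slow signal / (slow signal + fast signal).

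4. Conserve strands. The total concentration is C = [M] + 2[D]. It follows that [M] = (1 − f)C and [D] = fC/2. The factor of two matters because each duplex holds two strands.

5. Apply mass action. For two hairpins forming one duplex, Ka = [D]/[M]². Substitution gives Ka = f / (2C(1 − f)²). Entering C as 8 × 10⁻⁶ mol/L gives Ka in litres per mole.

6. State the conditions. Sharp, separate bands suggest little interconversion during the run, but slow exchange can also preserve proportions set during annealing. Report Ka as an apparent constant, together with the salt, temperature and annealing procedure.

She can label the bands as hairpin and duplex directly from this gel.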